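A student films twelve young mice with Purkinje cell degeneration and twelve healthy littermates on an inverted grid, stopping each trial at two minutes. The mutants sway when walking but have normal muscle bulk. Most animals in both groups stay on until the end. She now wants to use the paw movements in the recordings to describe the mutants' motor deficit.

**Should hanging by the forepaws alone count as an error?**

No. Healthy climbers do this far more often, probably because they can spare the support. Penalising it could rank them as impaired.

**What should she score?**

Blind to genotype, she should count hindlimb releases as provisionally good, keeping obvious slips separate. Ataxic mice cling and pause briefly, so she should also count and time stops of about one second or longer.

**How can she check this reading?**

Evidence is limited, so she should test whether releases accompany fewer beam missteps within each genotype.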